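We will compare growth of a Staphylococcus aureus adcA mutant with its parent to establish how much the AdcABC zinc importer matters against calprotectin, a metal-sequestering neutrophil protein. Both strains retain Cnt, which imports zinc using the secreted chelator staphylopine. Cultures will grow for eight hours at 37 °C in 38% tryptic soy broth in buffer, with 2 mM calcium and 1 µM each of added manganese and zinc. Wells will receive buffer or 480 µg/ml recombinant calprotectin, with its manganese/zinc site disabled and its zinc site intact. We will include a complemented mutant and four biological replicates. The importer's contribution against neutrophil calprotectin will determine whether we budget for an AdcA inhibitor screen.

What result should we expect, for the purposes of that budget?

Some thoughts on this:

At 480 µg/ml, calprotectin is about 20 µM heterodimer, so the variant offers roughly 20 µM zinc sites against several micromolar zinc from broth and supplement. Calcium is ample for tight binding. Losing one site should therefore still leave zinc scarce. Any residual manganese binding should affect both strains similarly and is unlikely to matter.

Without AdcA, growth depends on Cnt. Staphylopine competes well with calprotectin for zinc, which suggests that the mutant would grow almost like its parent. That expectation requires Cnt to work as well against the variant as against the natural protein.

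However, the disabled site is not restricted to manganese and zinc. It also captures ferrous iron and nickel, and staphylopine likewise binds several metals, including iron, nickel and cobalt. The variant holds free zinc extremely low while leaving more of these competitors available, so even traces could greatly outnumber free zinc and occupy the chelator. Available iron also represses cnt through Fur. Both effects could weaken the mutant's remaining route to zinc, while the parent can still use AdcABC. Intact calprotectin withholds competing metals too, and so could leave Cnt better able to compensate.

The variant could thus make AdcA look more important than it is against neutrophil calprotectin. Complementation would not expose this, because restoring adcA would rescue growth either way, and four replicates would simply reproduce the bias. Buffer wells would also look normal, since zinc there is plentiful.

For budgeting, expect little or no mutant defect against intact calprotectin while Cnt is present, even though the planned assay may show a clear one. Confidence is fairly high in the first expectation and only moderate in the second, which depends on the broth's metal content. Add wild-type calprotectin to the same experiment, at concentrations that leave the parent measurable growth, and let that comparison decide. The AdcA screen should stay unfunded unless the mutant shows a substantial defect there that complementation reverses.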